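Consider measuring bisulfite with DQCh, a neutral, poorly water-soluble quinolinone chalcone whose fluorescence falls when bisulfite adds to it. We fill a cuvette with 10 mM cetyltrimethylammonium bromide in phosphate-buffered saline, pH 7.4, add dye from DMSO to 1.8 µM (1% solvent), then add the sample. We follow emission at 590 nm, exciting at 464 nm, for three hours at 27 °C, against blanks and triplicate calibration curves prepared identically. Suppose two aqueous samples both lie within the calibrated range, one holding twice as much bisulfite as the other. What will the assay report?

At 10 mM, cetyltrimethylammonium bromide is well above its critical micelle concentration, which is roughly 1 mM in water and lower in saline. We therefore have on the order of 100 µM micelles for only 1.8 µM dye. Their oily interiors dissolve the chalcone, while their positive surfaces concentrate bisulfite and sulfite nearby, speeding the addition that lowers its fluorescence.

We might wonder whether dye remaining in the water could distort the signal. A neutral, poorly soluble molecule will strongly favour such a large excess of micelles, and 1% DMSO will hardly change that. To bias the comparison, the aqueous fraction would also have to differ between cuvettes, yet our samples, blanks and standards contain the same surfactant, salt and solvent. Any small contribution is already included in the calibration.

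We will see a larger fluorescence decrease in the more concentrated sample, though the raw decrease need not be exactly double. Reading both against the calibration curve at the same reaction time, we will obtain concentrations in a ratio of about two to one.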